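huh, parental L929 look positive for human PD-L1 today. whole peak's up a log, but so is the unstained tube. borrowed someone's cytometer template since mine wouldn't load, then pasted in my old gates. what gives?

It's almost certainly the borrowed template's detector settings. The unstained tube has no antibody in it, so its shift can't be PD-L1 staining. A higher voltage or gain in that channel would move everything up together, and your pasted gates are still drawn for the old settings.

Open an old FCS file and compare its voltage or gain with today's, which you can usually find in the file's keywords. Check that the laser, filter and parameter (area or height) match too. Then enter your old settings in a fresh experiment, including scatter and threshold, clear any inherited compensation, and rerun unstained parental, stained parental and your PD-L1 positive cells. If it's a multicolor panel, redo compensation at those settings.

Today's data are probably usable if all the tubes were run at the same settings and the positives aren't off scale. Overlay stained and unstained parental cells, and if they sit together as usual, the parentals are still negative. Redraw the gate on today's stained parentals, but don't compare raw intensities with earlier runs.

If the settings turn out to match, check the axis scaling and whether the pasted scatter gate is catching dead cells or clumps, which are more autofluorescent. A viability dye and singlet gate will clean that up. Once it looks right, save a new template and keep a screenshot of the settings in case it fails to load again.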